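A wheat breeder would naturally assume that plants overcome by bunt fungus indoors will also succumb outside. However, field-resistant lines can fail after artificial chilling and greenhouse growth, probably because extended cold undermines some of their defences.

A microbiologist might equally trust targocil, which arrests staphylococci in broth, to block their wall polymer in serum. The polymer can build up anyway, for reasons still unknown. Both have mistaken susceptibility in an artificial setting for susceptibility generally.

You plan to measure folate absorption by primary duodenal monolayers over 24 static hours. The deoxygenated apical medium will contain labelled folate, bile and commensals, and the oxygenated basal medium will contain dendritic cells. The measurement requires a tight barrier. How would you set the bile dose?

Ask whether your test setting matches the one that you will use.

| Subject | Substitute setting | Intended setting | Likely error |
|---|---|---|---|
| Wheat | Greenhouse | Field | Useful gene dropped |
| Staphylococci | Broth | Serum | Inhibition overrated |
| Monolayer | Bile or bacteria | Both together | Workable dose rejected |

The last row must be learned, since the others supply no mechanism. Under apical hypoxia, bile and commensals can be destructive separately but tolerated jointly. Evidence is slim, so verify this for your donor and strains.

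Titrate 0, 2, 4 and 8 mM bile salts with every component present. Score live/dead staining and Lucifer Yellow permeability against hypoxic wells without bile or bacteria. Use the acceptable dose nearest 4 mM, keeping single-component wells only for interpretation.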